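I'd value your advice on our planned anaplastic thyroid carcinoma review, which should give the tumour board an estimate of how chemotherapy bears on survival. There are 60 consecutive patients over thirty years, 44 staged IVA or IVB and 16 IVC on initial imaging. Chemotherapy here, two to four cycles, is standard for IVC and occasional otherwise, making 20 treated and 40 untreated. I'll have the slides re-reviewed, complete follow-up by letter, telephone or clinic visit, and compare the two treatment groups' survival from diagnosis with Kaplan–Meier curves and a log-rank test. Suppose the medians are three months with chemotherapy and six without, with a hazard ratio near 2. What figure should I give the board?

Let's draw the table of stage against treatment before looking at survival. If chemotherapy is standard for IVC, then up to 16 of our 20 treated patients had distant metastases at diagnosis, leaving only about four with IVA or IVB disease. Nearly all 40 untreated patients had no known metastases. Our curves therefore largely compare metastatic with nonmetastatic disease.

Is that enough to explain the result? Survival in IVC disease is typically only a few months, and a roughly twofold hazard relative to earlier stages is entirely plausible. We could get three months versus six with a drug that did nothing, or even one that helped modestly. Slide review and complete follow-up improve the data, but leave this confounding by indication untouched.

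Can we adjust for stage? We would need treated and untreated patients within each stage. In IVC we have few or no untreated patients, and any exceptions were probably too ill for treatment. In IVA and IVB we have about four treated patients, presumably selected for particular reasons, across thirty years of changing care. A Cox model would return a number, but it would rest on that handful.

We also start the clock at diagnosis, although patients must survive long enough to receive chemotherapy. Even a few weeks matter with medians this short. That bias favours treatment, and we cannot assume that it cancels the stage imbalance.

We should give the board no figure for the effect of chemotherapy, because this series cannot separate it from stage. In particular, the hazard ratio of 2 does not show harm. We can present the stage-by-treatment table and survival by stage with confidence intervals, describing the few treated IVA and IVB patients individually. If we show three versus six months, we should label it as an unadjusted comparison of largely different stages. Estimating benefit would require a larger, probably multicentre, cohort with comparable treated and untreated patients within stage.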